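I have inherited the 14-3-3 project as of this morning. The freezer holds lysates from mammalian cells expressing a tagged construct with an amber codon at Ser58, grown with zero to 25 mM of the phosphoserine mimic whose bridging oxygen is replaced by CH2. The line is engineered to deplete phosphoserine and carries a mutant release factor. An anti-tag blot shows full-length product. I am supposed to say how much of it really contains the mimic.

That blot cannot tell me, since cells can make similar amounts of full-length protein without the mimic. I need a Phos-tag gel, and the big decision is when to stop it.

My instinct would be to run it long, because the phosphonate's higher second pKa suggests a weak binder squeezed between serine and phosphoserine. But this residue can hold a protein far above both, and by the time those two separate, its band may be too diffuse to measure. So I will run short.

First, I will make serine, phosphoserine and mimic standards of my construct in E. coli. They go beside the whole dose series, including zero, and wild-type protein from the same cells, since native phosphorylation could add bands.

Next, I will try an 8% Phos-tag gel at 25 mA for about 100–120 minutes, then settle on the earliest stop that gives a tight, clearly separated mimic standard. If it smears, I cut the time before changing anything else. Serine and phosphoserine can stay together. Telling them apart would take a second, longer gel.

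Then I will transfer the entire resolving gel, so that I don't trim away my signal. The high band counts only if it lines up with the standard and is missing at zero dose. For each dose, the incorporated fraction is upper / (upper + lower) intensity. Even at 25 mM, I should be prepared for about half to stay in the lower band.

Finally, I will check that the bands merge on ordinary SDS-PAGE and request tandem mass spectrometry, searching for the mimic, phosphoserine, serine and glutamine. Dephosphorylation can leave serine, and our weakened termination favors glutamine readthrough.

The evidence for this band order is narrow and the mechanism is unsettled. My standards decide the spacing here, and I won't assume it carries over to other phosphonates.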